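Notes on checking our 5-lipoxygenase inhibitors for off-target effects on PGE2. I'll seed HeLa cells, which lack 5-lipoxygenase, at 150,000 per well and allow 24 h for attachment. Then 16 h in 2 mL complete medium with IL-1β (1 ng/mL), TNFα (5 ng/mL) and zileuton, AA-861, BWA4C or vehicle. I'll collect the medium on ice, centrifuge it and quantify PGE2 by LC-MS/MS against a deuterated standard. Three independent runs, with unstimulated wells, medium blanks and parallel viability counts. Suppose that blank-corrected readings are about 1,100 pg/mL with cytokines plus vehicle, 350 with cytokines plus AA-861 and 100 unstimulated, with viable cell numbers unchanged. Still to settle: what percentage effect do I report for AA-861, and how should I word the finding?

Cytokines raise medium PGE2 by 1,000 pg/mL, and with AA-861 the rise is 250 pg/mL. That is a 75% reduction in the induced increment, or 68% in the total. Unchanged viable counts exclude cell loss, and the deuterated standard covers recovery and ion suppression.

The difficulty is what the medium represents. PGE2 is an anion at physiological pH and leaves cells largely through transporters such as MRP4, which lipophilic drugs can inhibit. Reduced export and reduced synthesis would both lower the reading.

Roughly 300,000 cells at 2 pL each occupy 0.6 μL, about a three-thousandth of the medium volume. Vehicle medium holds 2.2 ng of PGE2, about 3 nM, and the shortfall with AA-861 is 1.5 ng. Retaining all of it would require roughly 7 μM inside the cells, which is unlikely against 16 h of leakage and possible metabolism. However, retaining just 1% would add roughly 70 nM, over twenty times the medium concentration. Simple trapping is thus unlikely to explain the whole shortfall, but export inhibition combined with degradation or partly reduced synthesis could. Intracellular PGE2 could be unchanged or even higher while the medium value falls, and none of the planned controls would show it.

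The figure to report is 75%, worded as follows: “AA-861 reduced cytokine-induced PGE2 accumulation in HeLa culture medium by 75% over 16 h after subtraction of the unstimulated baseline (350 versus 1,100 pg/mL; baseline 100 pg/mL), without reducing viable cell number.” The drug concentration should be stated. The effect can be called independent of 5-lipoxygenase, but should not be described as inhibited synthesis or lowered cellular PGE2. Settling that requires LC-MS/MS of rapidly cold-washed cell pellets, pooled if necessary, alongside their media. A raised cell-to-medium ratio would indicate impaired export, while proportional falls in both would favour reduced synthesis.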